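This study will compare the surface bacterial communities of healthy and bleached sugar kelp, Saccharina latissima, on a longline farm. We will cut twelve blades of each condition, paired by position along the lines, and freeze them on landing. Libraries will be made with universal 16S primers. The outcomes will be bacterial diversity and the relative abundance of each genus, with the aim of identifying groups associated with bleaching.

Swabbing each blade would be the customary first choice, with homogenizing as the alternative. In frozen Saccharina japonica and the red alga Palmaria stenogona, both give a higher proportion of chloroplast reads than washing, leaving less depth for bacteria. Washing recovers less DNA, and its chloroplast advantage over homogenizing is not evident in Ulva lactuca. Sugar kelp may well resemble its relative, and we will check this on spare blades before processing the study samples.

For each condition, three frozen pieces will be swabbed and three washed. Pieces of 4 g will be shaken in phosphate-buffered saline containing 1% BFR Peroxyvir biofilm remover for two hours at 25 °C and 180 rpm. The liquid will be cleared at 300 × g for 15 minutes. Its supernatant will then be centrifuged at 10,000 × g for 10 minutes at 4 °C, and the pellet kept.

Pellets, swabs and a reagent blank will be extracted with QIAamp Fast DNA Stool. Although GeneJET Genomic is the general starting kit, QIAamp gives normal read counts and the most reproducible profiles from S. japonica despite scarcely measurable DNA, whereas most kits with higher yields sequence poorly. No sample will therefore be excluded for low concentration alone.

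Each extract will be tested by PCR undiluted and at tenfold and hundredfold dilutions. If amplification requires dilution, we will test whether further cleanup improves it. We will then sequence the pilot samples and the blank, recording the chloroplast fraction and the number of bacterial reads for each.

Chloroplast reads will be removed before diversity and abundance are calculated, and genera found in the blank will be flagged. Because preparation changes the proportions of some bacterial groups, healthy and bleached blades will receive identical treatment and be compared within pairs. If washing lowers the chloroplast fraction and retains adequate bacterial depth in both conditions, all twenty-four blades will be washed. If it does not, all will be swabbed.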